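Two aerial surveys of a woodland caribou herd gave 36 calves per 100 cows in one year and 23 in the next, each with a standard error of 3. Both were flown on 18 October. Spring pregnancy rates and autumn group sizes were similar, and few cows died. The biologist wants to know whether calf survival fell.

With negligible cow mortality, observed ratio = calves born per cow × calf survival × detectability of calves relative to cows. The last factor can rise through autumn, possibly as mothers rejoin visible groups. A net daily trend b therefore adds b × (difference in survey days) to a comparison. Here both flights fell on 18 October, so that term is zero and we compare directly. The drop is 13, with standard error √(3² + 3²) ≈ 4.2 and a 95% interval of about 5 to 21. This supports lower survival, although grouping can still vary between years.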